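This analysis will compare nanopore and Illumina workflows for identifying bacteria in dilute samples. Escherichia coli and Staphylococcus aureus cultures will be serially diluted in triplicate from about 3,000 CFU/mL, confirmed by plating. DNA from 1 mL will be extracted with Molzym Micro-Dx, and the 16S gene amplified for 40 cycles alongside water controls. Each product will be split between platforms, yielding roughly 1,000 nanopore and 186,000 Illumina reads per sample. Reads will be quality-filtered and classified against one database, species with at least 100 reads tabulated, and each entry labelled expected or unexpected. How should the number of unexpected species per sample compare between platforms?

Both platforms receive the same PCR product, so they start with the same contaminants. With at most about 3,000 CFU per extraction and 40 cycles, reagent and handling DNA is likely to amplify, taking a growing share of reads as the cultures are diluted.

Whether those contaminants are tabulated depends on the cutoff. One hundred reads is 10% of a nanopore sample but about 0.054% of an Illumina sample, a 186-fold difference. This would be harmless only if almost no species fell between those shares, yet that is where most background species are likely to lie. A contaminant at 1% would give about 1,860 Illumina reads and be listed, while its ten or so nanopore reads would be discarded. E. coli or S. aureus would likewise vanish from the nanopore table on falling below 10%.

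We will therefore also subsample the Illumina reads to each sample's nanopore depth, apply the same threshold to both, and check unexpected species against the water controls and the nanopore counts below the cutoff. Only differences remaining at matched depth will be considered possible platform effects.

Under the original rule, Illumina should show substantially more unexpected species, especially in dilute samples, while nanopore should show none to a few. That gap will mainly reflect depth and the cutoff, and will not mean that the nanopore workflow is cleaner.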